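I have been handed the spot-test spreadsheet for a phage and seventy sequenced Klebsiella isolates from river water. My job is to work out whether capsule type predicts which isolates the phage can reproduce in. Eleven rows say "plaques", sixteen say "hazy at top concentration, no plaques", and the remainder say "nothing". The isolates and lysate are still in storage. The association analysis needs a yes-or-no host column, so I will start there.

Everything downstream depends on those sixteen hazy rows. If I code them as no, I may put real hosts in the comparison group, since replication need not produce plaques. If I code them as yes, I may merely map which capsules a phage enzyme digests. I expect only a minority to be hosts, but even three would matter beside eleven. Evidence on the proportion is thin, so I must test each.

I will add about 0.1 phage per cell to exponential cultures and shake them for 24 hours at their usual growth temperature. Starting and final samples, cleared of cells, get titrated on the propagation strain. I also need each isolate alone, phage alone, and phage with its propagation strain.

Then I will calculate log10(final titre / starting titre) across two independent experiments, each duplicated. An isolate earns a yes if its rise reproducibly exceeds titration error and any phage-only change. I will repeat close calls and note which assay identified each host.

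Until then, those rows stay undetermined and any capsule association is provisional.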